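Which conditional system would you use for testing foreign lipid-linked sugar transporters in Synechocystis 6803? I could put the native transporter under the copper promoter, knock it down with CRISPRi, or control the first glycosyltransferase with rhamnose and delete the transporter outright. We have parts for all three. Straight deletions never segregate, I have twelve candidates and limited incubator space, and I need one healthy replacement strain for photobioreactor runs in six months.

Of the three I'd choose the copper promoter, but build it as a backup while testing replacement directly. Your deletion's failure to segregate is already a good assay, and a candidate that permits segregation gives you the reactor strain itself.

Put all twelve at a neutral site under a moderate constitutive promoter, alongside native-transporter and empty controls, then transform with your deletion construct. Restreak three or four clones each on increasing antibiotic at 30°C and about 30 µmol photons per square metre per second, checking by PCR with flanking and internal primers. Allow three to four months, all on sectored plates to save space.

Meanwhile, put the native gene under PpetE and segregate with about 1 µM copper. If no replacement segregates, depletion can reveal partial rescuers worth expressing more strongly. Use copper-free BG-11 and plasticware, since trace copper sustains expression.

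CRISPRi is better for a quick ranking if it already works in your lab, but brings polarity and escapers. The rhamnose route suits selection from large libraries, but requires the pathway itself to be dispensable, and winners may fail once native flux is restored.

Keep the last two months for testing independent clones of your best two under reactor light and carbon dioxide. Freeze them early and sequence them alongside the parent, because a suppressor that shuts down the pathway can look like successful replacement.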